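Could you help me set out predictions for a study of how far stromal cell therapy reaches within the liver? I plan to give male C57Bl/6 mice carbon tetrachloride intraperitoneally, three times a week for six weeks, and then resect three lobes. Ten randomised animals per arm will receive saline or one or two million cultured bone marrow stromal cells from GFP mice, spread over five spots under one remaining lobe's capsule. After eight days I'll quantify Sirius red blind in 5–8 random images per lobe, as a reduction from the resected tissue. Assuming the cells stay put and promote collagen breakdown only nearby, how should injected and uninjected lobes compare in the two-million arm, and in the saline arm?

Sirius red reports the fraction of a section occupied by collagen. Once carbon tetrachloride stops, scar begins to resolve, and regrowth after resection dilutes what remains. Staining should therefore fall from the resected baseline even without cells. That could resemble a liver-wide treatment effect, but both processes also operate in your randomised saline arm, as do any effects of the needle, so they won't obscure the comparison.

In the two-million arm, the injected lobe should show a larger reduction than the uninjected lobe, with the greatest clearing near the deposits. Random fields will average over treated and more distant tissue, so the size of the gap depends on how far the effect extends. The uninjected lobe should improve about as much as its counterpart in saline animals.

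In the saline arm, both lobes should show similar background reductions. Your key test is whether the within-mouse difference, injected minus uninjected, is greater with cells than with saline. Extra clearing in the uninjected lobes of cell-treated mice would argue against purely local action.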